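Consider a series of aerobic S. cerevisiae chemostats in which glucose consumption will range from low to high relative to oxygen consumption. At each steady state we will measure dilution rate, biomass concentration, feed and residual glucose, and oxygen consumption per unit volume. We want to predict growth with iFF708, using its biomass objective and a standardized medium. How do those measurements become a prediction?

At steady state, growth balances washout, so measured growth equals the dilution rate D. A glucose balance gives specific uptake as qG = D(Cfeed − Cresidual)/X, where X is biomass concentration. Dividing volumetric oxygen consumption by X gives qO.

Internal metabolites are also at steady state, so the stoichiometric matrix S and flux vector v satisfy Sv = 0. Maximizing biomass flux with only qG imposed makes growth linear in glucose uptake. Real growth departs from that line as fermentation increases, so qO must be imposed as well.

These balances do not exclude unrealistic internal routes. With the same medium and objective, Yeast 6, Yeast 7 and iAZ900 overpredict at high qG/qO through a high-flux loop, and they need a mitochondrial aspartate transport reaction blocked. The network here is iFF708 itself, which correlates well with measured growth once both uptakes are constrained.

The calculation is therefore complete without a network edit. Impose qG and qO for each culture, maximize biomass flux in iFF708, and compare the result with D.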